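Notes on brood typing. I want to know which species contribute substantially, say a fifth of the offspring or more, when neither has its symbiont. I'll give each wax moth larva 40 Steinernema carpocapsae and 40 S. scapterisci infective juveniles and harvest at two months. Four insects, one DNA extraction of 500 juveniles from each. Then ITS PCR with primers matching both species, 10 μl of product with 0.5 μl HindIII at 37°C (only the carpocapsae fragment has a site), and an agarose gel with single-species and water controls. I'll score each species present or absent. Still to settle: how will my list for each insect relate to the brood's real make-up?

Carpocapsae will show as two cut fragments and scapterisci as the uncut band. Could a species making up a fifth of the brood disappear in a pooled reaction? Sampling will not lose it, since 500 juveniles would include about 100 of that species, give or take roughly 20. The primers match both, and the products are similar in length, so amplification should be broadly comparable.

Differences in ribosomal copy number or lysis could skew the ratio, and heteroduplexes formed late in PCR could shift some carpocapsae product into the uncut band. However, 10 μl of a good reaction holds roughly 200 to 500 ng. A fifth is 40 to 100 ng, and even a threefold underrepresentation leaves roughly 15 to 30 ng, visible on an ordinary gel even when split into two fragments. Losing it would take a much stronger bias than I have reason to expect. Incomplete digestion could mimic scapterisci, but 0.5 μl of enzyme is ample, and the carpocapsae-only control will show whether cutting is complete.

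With clean controls, each insect's list should include every species contributing about a fifth or more of the harvested juveniles. A mixed brood at that level will give both patterns, while a single pattern means that species dominates. A species at a few percent may or may not show, so "present" does not itself establish a fifth, and "absent" means no substantial contribution.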